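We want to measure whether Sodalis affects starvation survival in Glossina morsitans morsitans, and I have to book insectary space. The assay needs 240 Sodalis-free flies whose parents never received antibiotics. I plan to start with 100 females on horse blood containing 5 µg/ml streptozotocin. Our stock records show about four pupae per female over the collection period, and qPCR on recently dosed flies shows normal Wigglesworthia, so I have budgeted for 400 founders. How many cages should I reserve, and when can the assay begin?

Hold the booking, because that regimen will give you 100 pupae at the very most, before deaths and screening. Females fed 2.5–20 µg/ml suffer ovarian atrophy and deposit nothing after their first cycle. This happens with Wigglesworthia intact, so your qPCR cannot justify using the stock colony's yield.

Build the schedule around 0.5 µg/ml instead, supplied in all meals at two-day intervals from emergence onward. Mothers on this regimen keep reproducing and can bear Sodalis-free young. Mate them on day three or four. Support for the dose comes from a single colony, so verify that output per surviving female tracks untreated flies for two cycles or more.

Retain each cycle's pupae separately. Screen the emerging cohorts for Sodalis by qPCR and microaerophilic culture, and verify that Wigglesworthia and Wolbachia persist.

Then calculate the starting females as founders required divided by cleared, surviving offspring per starting female, allowing for flies killed in screening. Divide by your usual stocking density to get cages. Breed the founders without drug, and start the starvation assay once their progeny also test negative.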